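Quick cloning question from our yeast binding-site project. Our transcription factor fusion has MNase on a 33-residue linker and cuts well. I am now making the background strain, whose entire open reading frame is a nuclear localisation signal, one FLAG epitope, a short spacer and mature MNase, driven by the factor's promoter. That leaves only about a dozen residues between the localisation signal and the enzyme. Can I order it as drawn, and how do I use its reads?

Yes, order it as drawn. Linker length becomes a risk when MNase is attached to a DNA-bound protein whose terminus may be held away from the DNA. Your background construct contains no DNA-binding factor to anchor it. The enzyme diffuses through the nucleus and meets accessible DNA directly, so the spacer has no gap to bridge.

Confirm expression with the FLAG epitope, aiming for a level similar to that of the fusion. Check that calcium produces digestion in an extended incubation. Little smearing at 2.5 minutes is normal for free MNase.

For sequencing, grow and permeabilise the two strains together and stop their reactions at matching times between 10 and 60 seconds. In each library, count fragment ends per base and multiply by genome size divided by mapped fragments. Subtract the background track from the fusion track, and use the time that gives the clearest enrichment at known sites. This corrects for cutting that simply follows chromatin accessibility and the enzyme's own sequence preferences.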